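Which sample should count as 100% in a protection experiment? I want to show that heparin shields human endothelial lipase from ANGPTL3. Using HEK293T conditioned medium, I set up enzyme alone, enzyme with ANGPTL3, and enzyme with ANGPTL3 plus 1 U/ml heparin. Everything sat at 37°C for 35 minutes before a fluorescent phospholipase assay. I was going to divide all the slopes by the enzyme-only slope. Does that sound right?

You need a fourth sample, enzyme plus heparin, incubated just as long. That is the 100% reference for your protected sample.

Although heparin blocks ANGPTL3, your dose can also bring the enzyme's half-life at 37°C down from around 25 minutes to around 15. Against enzyme alone, even complete protection could look like nearly half the activity had been inhibited. Scaling to time zero will not fix this.

Rerun all four conditions with equal heparin carryover from harvesting. Assemble them cold and add heparin before ANGPTL3, since it cannot undo existing inhibition. Transfer them to 37°C, sample at 0, 5, 10, 20, 35 and 60 minutes, and read blank-subtracted slopes at room temperature.

At each time, calculate 1 − (slope with ANGPTL3 / slope without it), separately for the heparin pair and the other pair. Full protection appears as two overlapping heparin curves that both fall faster than enzyme alone.

Those half-lives rest on little evidence, so obtain your own by fitting ln(activity) against time and dividing ln(2) by the magnitude of the slope.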